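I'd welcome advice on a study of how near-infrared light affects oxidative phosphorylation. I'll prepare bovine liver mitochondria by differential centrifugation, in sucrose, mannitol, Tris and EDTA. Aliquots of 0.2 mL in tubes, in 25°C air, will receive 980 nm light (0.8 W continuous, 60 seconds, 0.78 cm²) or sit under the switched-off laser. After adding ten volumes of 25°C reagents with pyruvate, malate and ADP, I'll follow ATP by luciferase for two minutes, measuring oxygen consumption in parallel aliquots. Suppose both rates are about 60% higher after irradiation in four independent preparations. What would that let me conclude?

If this misled me despite clean controls, I'd suspect heat, which a switched-off laser cannot reproduce. Water absorbs roughly 0.5 per centimetre at 980 nm. Of the 48 J delivered, a layer 2.6 mm deep would absorb about 6 J, warming 0.2 mL by roughly 7°C before losses. A narrow, deeper sample could warm by 15°C or more.

But the rates are measured after elevenfold dilution, which leaves roughly 0.6 to 1.5°C. If rates double per 10°C, that adds about 4 to 11%. A 60% rise would need nearly 7°C during the assay itself.

Could the brief warming leave a lasting change? It could, but ordinary thermal acceleration reverses on cooling, and heat damage would tend to lower ATP output or uncouple it from respiration. Both rates rising equally argues against that, and the oxygen result also argues against a luciferase artifact.

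I'd conclude that this exposure increases coupled respiration and ATP synthesis in isolated liver mitochondria shortly afterwards, by much more than leftover warmth explains. That would not identify the absorber or establish a photochemical mechanism. Before calling it nonthermal, I'd measure the sample's temperature rise and reproduce it in dark aliquots.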